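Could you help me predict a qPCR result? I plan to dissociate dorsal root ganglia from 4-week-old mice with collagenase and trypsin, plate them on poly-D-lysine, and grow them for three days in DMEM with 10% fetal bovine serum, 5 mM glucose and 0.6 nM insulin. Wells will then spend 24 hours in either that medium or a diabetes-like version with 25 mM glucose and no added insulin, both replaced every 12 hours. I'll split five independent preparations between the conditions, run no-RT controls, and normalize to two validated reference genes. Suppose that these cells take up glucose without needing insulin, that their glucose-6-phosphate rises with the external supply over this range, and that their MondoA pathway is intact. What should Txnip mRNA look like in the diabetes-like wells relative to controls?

A cell switched to 25 mM glucose keeps importing sugar despite losing the added insulin, and its glucose-6-phosphate rises. MondoA and its partner Mlx then accumulate at the carbohydrate response elements of the Txnip promoter, increasing transcription within hours. Insulin signalling tends to repress Txnip, so its withdrawal should push in the same direction.

The cell also meets about 20 mOsm of extra solute, a rise of roughly 6 to 7%. It may shrink slightly, but volume regulation and glucose entry soon relieve that. Strong osmotic stress responses generally need much larger increases, so this is unlikely to rival the direct metabolic signal. A well containing 5 mM glucose plus 20 mM mannitol could measure the contribution, but the prediction does not depend on it.

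Another question is whether the response lasts until harvest. TXNIP protein restrains glucose uptake, so an early peak may subside. However, feeding every 12 hours keeps the treated cells in abundant glucose, and feedback should moderate the induction without erasing it. Any glucose depletion between feeds would matter more in the controls and widen the difference. Prompt lysis, without a long wait in glucose-free buffer, will preserve this short-lived transcript.

Txnip mRNA should therefore be clearly higher in the diabetes-like wells at 24 hours, plausibly by twofold to severalfold as a rough estimate. That would correspond to a normalized Ct about one to three cycles lower, representing the combined response of neurons and accompanying non-neuronal cells to high glucose and insulin withdrawal.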